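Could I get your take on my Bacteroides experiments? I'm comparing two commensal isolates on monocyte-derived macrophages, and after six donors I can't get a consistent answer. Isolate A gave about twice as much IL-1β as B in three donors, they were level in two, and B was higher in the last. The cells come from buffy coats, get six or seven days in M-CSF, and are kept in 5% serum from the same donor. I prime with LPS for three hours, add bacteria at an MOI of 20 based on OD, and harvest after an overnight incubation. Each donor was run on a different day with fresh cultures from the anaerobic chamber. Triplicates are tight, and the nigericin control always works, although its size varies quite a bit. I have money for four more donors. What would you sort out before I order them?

I'd sort out the inoculum first. Each donor got a different bacterial preparation, so you can't yet separate donor variation from culture variation, and tight triplicates only show consistent pipetting. Equal OD can mean different live doses because capsule, clumping and oxygen tolerance differ between isolates. Grow three independent cultures of each to the same phase, handle them as for an infection, and plate anaerobically. If the ratio of A to B swings around twofold, that could explain your results. Fix the time in air and plate every future inoculum. Counted frozen aliquots are a good alternative if both isolates survive thawing well.

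Autologous serum is my next suspect, since people differ in their antibodies to individual Bacteroides strains, which changes uptake, signalling and complement killing. Use one lot of heat-inactivated pooled AB serum throughout, and fix differentiation at seven days. If you have leftover cells and sera, testing the different sera on one donor's macrophages with one bacterial preparation will show whether the ranking follows the serum.

Then pilot MOIs of 5, 20 and 50 at six hours and overnight, using spare cells or THP-1s. A single late reading can hide a difference through saturation or cell death, so measure LDH too. Include LPS alone and unprimed cells with bacteria, because priming can mask differences in pro-IL-1β induction. Variation in nigericin responses is normal, and I'd keep it as a control without dividing by it.

Equal MOI can still give unequal intracellular doses, so in that pilot measure uptake and IL-1β with and without human serum. Use inside/outside staining, as Bacteroides resist gentamicin. IL-1β doesn't always follow uptake, and opsonization can even lower it. Before attributing a gap or a tie to uptake, compare at matched intracellular loads, or test both isolates with and without cytochalasin D, confirming the block by staining.

When the buffy coats arrive, freeze the monocytes and run all four donors together, then repeat with independent bacterial cultures. A ranking that follows the donor suggests host biology, while one that changes by run points to the preparation. Keep an autologous serum arm if you can.

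Analyse the log ratio of A to B with donor as the unit, keeping the original six separate. Four donors won't establish a small effect, and if the ratios still straddle one, the isolates may have no consistent ranking.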